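Weeks after inducing a gene deletion in mouse testis, you may find the protein in most surviving sperm precursors and conclude that deletion failed. It may have worked within days. Cells that needed the protein died, probably without replacement, and you are looking at those that escaped.

Yeast offers a different route to a similar error. Hold mutants that make few DNA breaks in meiotic arrest, and some regain their chromosome pairing structure, probably as further breaks accumulate. Their defects now seem slight. In each case, the wait itself has removed the difference we came to measure.

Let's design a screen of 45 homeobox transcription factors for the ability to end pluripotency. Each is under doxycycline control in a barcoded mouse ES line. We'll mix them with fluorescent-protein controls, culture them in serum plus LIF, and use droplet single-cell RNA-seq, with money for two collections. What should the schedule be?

We too must choose how long a perturbed population runs before we inspect it. The testis is the closer match: our differentiating cells are the ones that get lost, and our undifferentiated cells remain to be sampled. The yeast adds that treating everyone alike won't cancel a bias that differs between strains. A long induction would penalise our strongest factors most, and we'd discard them for lack of evidence.

How early can we look? That has to be known for these cells, and the answer is that potent factors reshape the transcriptome in 12–24 hours, LIF notwithstanding. Afterwards their cells divide more slowly and die more often, so even a first harvest on day 3 loses strong hits. Make the main collection at about 24 hours. Make the second near 72 hours for slow starters, and never strike off an early hit because it has gone by then.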